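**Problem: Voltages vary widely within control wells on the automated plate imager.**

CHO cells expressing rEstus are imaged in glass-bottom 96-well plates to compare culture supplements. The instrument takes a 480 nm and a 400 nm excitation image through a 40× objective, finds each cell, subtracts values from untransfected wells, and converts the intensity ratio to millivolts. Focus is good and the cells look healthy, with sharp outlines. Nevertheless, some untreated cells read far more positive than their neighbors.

**Likely cause:** Check whether the software averages over filled cell shapes, then open the 400 nm images. Compartments that are almost invisible at 480 nm can be bright there, probably because acidity shifts the sensor's absorption. They do not follow plasma membrane voltage, but they enlarge the denominator. Each cell therefore reads too positive by its own amount, easily 10 mV.

Blank wells cannot fix this, since untransfected cells lack internal sensor. Recalibrating filled shapes corrects only the average error.

**Remedy:** Make the software measure both channels on surface membrane pixels chosen at 480 nm.

1. Allow about one second of illumination for photoswitching before keeping data.
2. Filter the 480 nm image with four 3×3 ridge kernels, weighted −1, 2, −1 horizontally, vertically and along each diagonal. Keep each pixel's largest response and apply an Otsu threshold.
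3. Lay this mask over the 400 nm image. Reject internal spots, segments touching them, and poorly localized rims.
4. On the surviving pixels, compute R = (mean F480 − background480)/(mean F400 − background400). The faint denominator is especially sensitive to background error.
5. Process voltage-clamped cells with matching masks, optics and buffered external pH. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. If you cannot calibrate through matching optics, report ratios only.
6. Calculate V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], flagging values close to either plateau.

**Confirm the fix:** Compare automatic masks with hand-traced rims, because this filter has been shown only for making ratio images. The evidence for rim selection is itself qualitative and limited to rEstus in HEK293T cells. Look for nearly coincident single-cell calibrations, and thin the mask if added interior pixels reduce R. Wells given 1 µM gramicidin should settle around 0 mV. Reopen the 400 nm images of cells that remain far above that.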